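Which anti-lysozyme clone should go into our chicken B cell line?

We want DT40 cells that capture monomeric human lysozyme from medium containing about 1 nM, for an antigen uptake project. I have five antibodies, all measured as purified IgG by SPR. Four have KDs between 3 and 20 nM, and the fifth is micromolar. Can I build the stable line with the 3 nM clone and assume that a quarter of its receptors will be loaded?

Put the candidates on DT40 cells before you choose. Your estimate comes from occupancy = concentration/(concentration + KD), but that KD describes soluble IgG. As a B cell receptor, the same binding site can retain antigen quite differently, enough to reorder close candidates. This can happen even with monomeric antigen and equal receptor numbers. SPR makes the micromolar clone an unlikely winner, but leaves the other four unresolved.

1. Express each candidate as membrane immunoglobulin in cells lacking their own receptor. Include a nonbinding receptor for background.
2. Stain surface immunoglobulin with a Fab, which avoids crosslinking, and use one narrow expression gate for all clones.
3. Titrate singly biotinylated lysozyme from below 1 nM to saturation. Test chicken lysozyme too, since your medium may contain chicken serum.
4. Repeat with unlabeled lysozyme, detecting it with a noncompeting antibody after quick, identically timed washes. Subtract background and divide by the background-subtracted signal at saturation. This occupancy reflects both binding and retention.
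5. Load labeled lysozyme, add excess unlabeled protein, and sample over time. Fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.
6. Choose the clone with the highest occupancy near 1 nM, supported by its half-life, even if SPR favors another.

To confirm function, preload with low-nanomolar biotinylated lysozyme, crosslink with avidin, and record calcium alongside an anti-IgM control. Responses to very high doses of soluble antigen can give a misleading order. If this ever moves into birds, first check that transferred cells capture antigen in the intended host.

The evidence for such reversals is narrow and comes from insulin binders. The cause is unknown, and isotype or SPR error may contribute. Your clones will not necessarily bind better on cells, but the titration will show how they behave.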